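Can a clean-up remove the very thing you came for? In some ancient DNA preparations, enzymes added to destroy uracil-containing by-products also attack the sample's own uracils, erasing part of the damage that proves its age. The yield looks normal throughout.

Or take polyvinyl alcohol fibers blended with peptides that help cells stick. Wash out the curing acid with water, and the peptides leave too, though the fibers look perfect. Soaking in alkali first retains them, for unknown reasons. Both times, the sturdy bulk survives and conceals a selective loss.

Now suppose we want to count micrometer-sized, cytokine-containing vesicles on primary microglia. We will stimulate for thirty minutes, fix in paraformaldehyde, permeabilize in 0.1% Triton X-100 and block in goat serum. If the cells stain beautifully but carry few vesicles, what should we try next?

Again, something delicate must survive a treatment aimed elsewhere, and delicate things go first. Detergent is our enzyme or wash, the cells are our reassuring bulk, and lost vesicles would pass for weak secretion.

For microglia, that's a suspicion. On fixed J774A.1 macrophages, however, just 0.01% SDS plus 0.004% Triton detaches large vesicles. Antibodies still need a way in, so try 0.0015% SDS plus 0.0006% Triton in PBS for eight minutes at room temperature, then wash once, gently. Compare transmitted-light counts after fixation and after staining. Macrophages can lose roughly half even this way, so report your stained counts as minimums.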